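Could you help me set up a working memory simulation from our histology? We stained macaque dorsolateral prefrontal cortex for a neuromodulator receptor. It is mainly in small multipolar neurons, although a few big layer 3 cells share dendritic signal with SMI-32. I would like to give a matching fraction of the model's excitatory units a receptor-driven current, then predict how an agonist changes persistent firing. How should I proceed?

Establish what those big cells are before assigning that current. SMI-32 labels some large multipolar neurons, probably interneurons, which could account for all your overlap. Your model might then drive excitation where the drug actually recruits inhibition.

Reconstruct the cells from confocal stacks, requiring a pyramidal soma and a dominant dendrite toward the pia. Also repeat the identical receptor stain in adjacent sections with neurogranin. Until then, do not treat them as even provisionally pyramidal. Add the current if both checks support it, omit it if both oppose it, and simulate both alternatives if they disagree.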